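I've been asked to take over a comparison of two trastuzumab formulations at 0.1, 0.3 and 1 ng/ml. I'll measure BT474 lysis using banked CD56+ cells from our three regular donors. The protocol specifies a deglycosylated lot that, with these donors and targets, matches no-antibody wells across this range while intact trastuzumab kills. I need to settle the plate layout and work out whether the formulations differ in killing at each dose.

Do I need a different negative control? With primary CD56+ cells and BT474 targets, a deglycosylated trastuzumab preparation can trigger killing at high doses, around 1 µg/ml. Treating that as background would make the intact antibody look weaker than it is.

My highest dose is a thousand times lower, though. More importantly, this lot already sits at baseline over my whole range, with my donors and targets, while the parent kills. That is the evidence a negative control needs, and I have no reason to replace it.

For each donor, I'll plate both formulations and the deglycosylated lot at all three concentrations, in replicate. I'll keep the usual wells of effectors plus targets without antibody and subtract their lysis from the other conditions. Then I'll compare the formulations dose by dose within each donor, so that differences between people don't obscure the comparison.

A later move to higher concentrations would call for a wider titration. For this job, I'm keeping the specified control and running the protocol as written.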